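To watch protein droplets fuse, people dissolve a sticky protein domain in buffer and image it. I read that using lots can backfire, giving tiny droplets that never merge, possibly because helices grip each other too tightly. What I take from this is that self-attraction can defeat the purpose of a high concentration.

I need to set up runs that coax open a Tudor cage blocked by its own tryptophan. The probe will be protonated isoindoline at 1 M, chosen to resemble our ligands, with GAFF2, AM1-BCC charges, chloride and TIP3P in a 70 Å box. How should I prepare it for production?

I'm also piling in molecules that can attract each other. My rings are the counterpart of those helices, and opening is the event that could be lost. With few probes free, I might wrongly decide that the tryptophan never moves.

The droplets call for dilution, but my problem is a known contact that I can penalise. This probe π-stacks at 1 M with these parameters, and its positive charge doesn't stop it. I'll document that in an uncorrected pilot, then anchor an uncharged dummy at the aromatic ring centre. Dummy pairs get Rmin = 12 Å and ε = 0.0001 kcal/mol, costing about 53 kcal/mol at 4 Å but only 0.4 at 6 Å. I'll zero all other dummy interactions and begin production when the probes are evenly spread.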